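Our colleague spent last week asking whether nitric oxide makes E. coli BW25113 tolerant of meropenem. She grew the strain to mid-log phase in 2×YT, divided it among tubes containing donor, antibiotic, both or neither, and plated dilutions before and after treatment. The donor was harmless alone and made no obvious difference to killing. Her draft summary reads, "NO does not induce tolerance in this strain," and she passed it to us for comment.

Counts like these can arise when richly fed cells keep their membranes energized despite NO, probably through fermentation or alternative electron acceptors. The proton motive force then remains high enough for killing. Her sentence therefore holds only for 2×YT.

We recommended rerunning all four tubes, doses unchanged, with cells grown and treated in minimal salts containing 0.4% glucose, alongside matched broth cultures. Provided meropenem kills well in both, she can compare log10(surviving fraction with both agents / surviving fraction with meropenem).

She also lacks a positive control. A nonlethal dose of the uncoupler CCCP, around 50 µM, tested with and without meropenem, would supply one. Finally, she should check membrane potential after 15 minutes of NO, using 1 µM DiSC3(5) in buffer with the corresponding energy source. The further fluorescence climbs from the untreated toward the depolarized reference, the more potential was lost.

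Stronger depolarization and rescue in glucose would indicate medium-dependent tolerance. The existing evidence is slim and concerns imipenem, so her repeat must settle the matter for meropenem.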